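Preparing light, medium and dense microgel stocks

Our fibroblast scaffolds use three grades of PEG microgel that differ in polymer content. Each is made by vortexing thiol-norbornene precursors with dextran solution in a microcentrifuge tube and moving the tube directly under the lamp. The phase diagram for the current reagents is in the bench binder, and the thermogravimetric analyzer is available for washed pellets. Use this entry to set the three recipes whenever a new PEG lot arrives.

1. Prepare 2.4, 3.7 and 5.1% overall PEG, because pellet content follows this quantity, though less than proportionally. Tie-line endpoints mislead because vortexing apparently leaves the phases partly homogenized.

2. Add enough dextran to stay well within the two-phase region, with its phase in excess, so that particles form.

3. Cure immediately, since long waits raise polymer content.

4. Measure swollen, equally packed pellets, fit polymer fraction against overall PEG with a slope and intercept, and interpolate each grade.

5. Confirm that equal PEG on two tie-lines gives similar pellets, because supporting evidence is limited.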